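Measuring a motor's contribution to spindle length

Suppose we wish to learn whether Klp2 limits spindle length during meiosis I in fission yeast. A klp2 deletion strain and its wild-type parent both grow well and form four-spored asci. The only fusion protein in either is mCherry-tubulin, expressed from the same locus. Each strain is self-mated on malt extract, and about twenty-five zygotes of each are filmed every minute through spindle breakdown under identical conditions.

Most people would begin by comparing metaphase lengths between the two strains, and here that is correct. Extra validation becomes necessary when a motor itself carries a fluorescent tag. Such a fusion may pass growth and spore tests yet behave as a partial mutant in meiosis I, so it has to be checked against the untagged motor by division, medium and phase. In this experiment the label is on tubulin and is shared by both strains. Klp2 is either native or absent, which leaves no motor fusion to validate.

Proceed by plotting pole-to-pole distance against time for every zygote. Identify the plateau between assembly and anaphase elongation, and average the length across it to obtain one value per cell. Record the plateau's duration too, and note any visible spindle abnormalities. Report the difference between strains with a confidence interval, checking that it holds across independent matings. A reproducible increase in the deletion strain supports the ordinary reading that Klp2 restrains metaphase I spindle length under these conditions.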